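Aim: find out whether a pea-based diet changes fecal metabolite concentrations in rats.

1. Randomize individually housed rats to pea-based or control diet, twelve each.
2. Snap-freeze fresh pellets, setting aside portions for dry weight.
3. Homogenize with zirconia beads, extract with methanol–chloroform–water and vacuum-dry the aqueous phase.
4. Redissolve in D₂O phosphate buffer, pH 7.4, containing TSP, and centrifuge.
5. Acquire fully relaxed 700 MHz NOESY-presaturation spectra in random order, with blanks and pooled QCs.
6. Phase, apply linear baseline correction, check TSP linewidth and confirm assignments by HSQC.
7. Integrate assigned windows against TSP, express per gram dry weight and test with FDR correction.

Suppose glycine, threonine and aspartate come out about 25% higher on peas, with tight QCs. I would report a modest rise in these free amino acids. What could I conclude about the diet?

Before explaining why three amino acids rose, we should trace what produced the numbers: more area in three sets of spectral windows, relative to TSP and dry weight.

Wetter feces cannot explain that, because we correct for water content. Full relaxation removes saturation bias, and random order protects against drift. Protein binding could reduce the visible TSP signal, but extraction removes most protein and we check the linewidth. A reference error would also raise other metabolites together.

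What else could sit inside those windows? A pea diet can change the soluble peptides, carbohydrate fragments and mucin breakdown products reaching the feces, and some will survive into the aqueous extract. NOESY-presaturation retains their signals, while a linear baseline cannot remove broad local humps. Glycine near 3.56 ppm lies among carbohydrate resonances. Threonine has one signal beside it and another near lactate at 1.33 ppm, while aspartate near 2.7 to 2.8 ppm can overlap peptide side chains. A modest increase in this underlying material could supply the whole 25%.

Our checks would still look fine. Blanks contain no fecal background, and pooled QCs reproduce a biased integral faithfully. HSQC confirms that each amino acid is present, but does not establish its share of the one-dimensional area. A real increase is also plausible, through altered digestion or microbial metabolism, but the same processes would change the background.

For now, I would conclude that the diet changes the signal in these regions, with a material risk that free amino acids are not responsible. I am confident that the integrals leave this open, though unsure which explanation will win. Before reporting a rise, we should make one check: quantify the three compounds in unhydrolyzed extracts by LC-MS with isotope-labeled standards. If the difference persists, we can say that the pea diet raises their free concentrations per gram of dry feces, which would still not establish greater daily excretion or poorer absorption.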